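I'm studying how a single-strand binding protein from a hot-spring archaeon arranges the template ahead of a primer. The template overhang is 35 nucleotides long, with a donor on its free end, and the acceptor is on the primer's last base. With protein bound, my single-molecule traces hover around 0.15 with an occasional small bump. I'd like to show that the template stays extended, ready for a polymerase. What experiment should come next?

Most people would record more movies and tighten the histogram. That cannot reveal a template end folding onto duplex far from your acceptor, and those bumps might be such visits seen from a distance.

Relocate the acceptor instead. With the same donor template and conditions, compare your current primer against primers labeled roughly four and eight bases back. These probe different faces of the helix, and either could turn bumps into tall spikes.

Establish bare and bound levels for all three. Film at ten frames per second or faster, and inspect hundreds of separate traces. Report what fraction are dynamic, compare their distributions, and use the primer with the widest repeatable range for rates. The highest FRET approximately locates the contact.

Before calling spikes loops, check that they survive washout, are unaffected by protein concentration, and come from complexes that resist competitor DNA. Compare them with folded bare DNA, and label the protein if doubt remains.

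This strategy has narrow support, from one system in vitro, so let the three primers decide. Until then, leave looping open.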